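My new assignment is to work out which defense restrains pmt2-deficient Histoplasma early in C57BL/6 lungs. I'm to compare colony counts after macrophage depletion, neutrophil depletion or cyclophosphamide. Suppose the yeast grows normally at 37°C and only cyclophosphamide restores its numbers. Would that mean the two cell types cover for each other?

They might, but my better bet is heat. This mutant barely grows on agar at 38°C, which mice approach nightly, and cyclophosphamide leaves them about a degree cooler. My 37°C cultures would hide that weakness.

I'll spot parent, mutant and complemented strains at probe-verified 36, 37 and 38°C, then follow every group's core temperature through day and night, before and during infection. Given selective failure at 38°C and cooling only with cyclophosphamide, my working conclusion will be that body heat probably restrains it.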